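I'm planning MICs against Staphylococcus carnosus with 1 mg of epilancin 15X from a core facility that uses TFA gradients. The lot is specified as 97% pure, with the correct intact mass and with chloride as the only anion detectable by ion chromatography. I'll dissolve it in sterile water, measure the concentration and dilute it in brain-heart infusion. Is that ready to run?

Whenever a highly charged compound comes from HPLC, I ask which counterion came with it, because that ion survives drying and may alter the assay. With this peptide, leftover trifluoroacetate makes potency look much lower, for reasons nobody has established. The usual treatment is at least three lyophilizations from 2 mM HCl.

But the trifluoroacetate has to be in the vial to matter. Purity and mass would not tell you whether it is, whereas ion chromatography does, and your lot contains only chloride. It is already in the form that is meant to go straight into water.

Go ahead as planned. Use twofold dilutions from 20 to 0.01 µM, inoculate at 10⁵ CFU/mL, and read the plates after 18 hours at 37 °C.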